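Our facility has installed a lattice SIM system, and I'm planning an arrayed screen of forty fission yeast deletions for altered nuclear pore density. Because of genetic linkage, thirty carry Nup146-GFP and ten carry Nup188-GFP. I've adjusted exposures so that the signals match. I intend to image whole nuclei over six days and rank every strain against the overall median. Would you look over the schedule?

Add two wild types to every day, one for each tag. Nucleoporin markers can return systematically different counts despite matched signals, so a pooled ranking could fill with hits that merely share a label.

Using stage-matched cells and constant detection settings, score each deletion as its density divided by the mean of that day's wild type with the same tag. Rank those scores across independent repeats. Evidence for these offsets comes from one analysis pipeline, so compare your two wild types to see how large the gap is on your instrument.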